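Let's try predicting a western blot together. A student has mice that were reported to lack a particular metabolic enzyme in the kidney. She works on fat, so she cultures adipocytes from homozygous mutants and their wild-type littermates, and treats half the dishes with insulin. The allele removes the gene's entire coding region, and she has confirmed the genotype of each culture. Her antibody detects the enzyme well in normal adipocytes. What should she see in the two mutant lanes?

A blank lane in one tissue can become a band in another when the allele still allows a usable message to be made. That happens with weakened splice sites, which leave the coding exons in place, and it is why we test those mutants beside a deletion. But her mice have already lost the whole coding region. No change in splicing, cell type or insulin treatment can restore it. She should predict no enzyme band in either mutant lane, check loading as always, and use these cells as her negative control.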